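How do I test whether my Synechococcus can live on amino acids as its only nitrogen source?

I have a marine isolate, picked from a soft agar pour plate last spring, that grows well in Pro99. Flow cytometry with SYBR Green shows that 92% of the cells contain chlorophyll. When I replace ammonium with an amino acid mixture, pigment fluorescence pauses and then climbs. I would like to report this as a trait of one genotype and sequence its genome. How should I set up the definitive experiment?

Most people would pick another pour-plate colony and repeat the growth curves. However, your unpigmented cells are probably heterotrophs, which can release ammonium from amino acids, so you first need a bacteria-free clone. Pour-plate colonies often stay contaminated, probably because bacteria swim through soft agar, while cells diluted alone in liquid often die without bacterial support. Grow single cells on a filter over live helpers, which lets chemicals pass while keeping bacteria apart.

1. Keep heterotrophs below 50% of cells, ideally below 10%, passaging during exponential growth if necessary.
2. Grow a helper such as Alteromonas to mid-exponential phase in marine broth.
3. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM, and sodium bicarbonate to 6 mM. At 35°C, add 100,000 helpers/mL. Pour 15–20 mL per dish and cool for at least ten minutes.
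4. Dilute Synechococcus to 500, 250, and 125 cells/mL.
5. Immediately before spotting, lay a 47 mm, 0.2 µm polyethersulfone filter on each plate. Apply twelve 10 µL spots.
6. **Dry the spots completely**, for 30–60 minutes in a laminar flow hood. Wet spots let contaminants swim and multiply.
7. Seal and incubate upright at the usual light and temperature, avoiding heat from below. Include separate undiluted spots and pour plates. Allow four to six weeks, and change helpers if only these controls grow.
8. Count colonies. At 125 cells/mL, full recovery gives 1.25 per spot, with about 29% of spots empty. Matching counts support single-cell origin, while much lower counts leave it uncertain.
9. Pick many separate colonies from the most dilute spots into 200 µL of medium. Transfer 20 µL into 180 µL of marine broth and reject any that cloud within three days. Check the rest for SYBR-stained cells lacking chlorophyll, repeating after scale-up.

Then compare a verified clone's growth on amino acids, ammonium, and no added nitrogen.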